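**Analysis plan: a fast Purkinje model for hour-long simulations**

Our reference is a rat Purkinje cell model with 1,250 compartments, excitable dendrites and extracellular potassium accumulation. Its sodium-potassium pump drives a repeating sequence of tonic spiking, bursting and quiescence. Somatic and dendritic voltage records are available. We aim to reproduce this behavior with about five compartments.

**Construction.** Branch collapse alone brings the spike generators too close and risks abolishing tonic spiking, even with added dendritic load. We will therefore connect the unchanged soma to three collapsed cylinders through an active coupler, starting at 400 µm long and 3 µm in diameter. Each collapsed cylinder will have radius √(Σrᵢ²) and length Σ(lᵢrᵢ)/Σrᵢ over its branches. The coupler and its neighbor receive smooth-dendrite capacitance, and the others spiny-dendrite capacitance. Dendritic capacitance, calcium shell depth, and channel, pump and exchanger densities will be multiplied by C, the ratio of original to reduced dendritic area.

**Primary fit.** Coupler length will be fitted to all three phases at our axial resistivity, with C recalculated throughout. Immediate bursting calls for more length. Absent bursting calls for testing both longer and shorter couplers. The potassium accumulation coefficient will then be divided by C and adjusted to match tonic duration.

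**Acceptance.** Because the approach has only qualitative support, we require no calcium spikes during tonic firing and one per burst. Progressive pump block must give continuous bursting, then depolarization block, in both models.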